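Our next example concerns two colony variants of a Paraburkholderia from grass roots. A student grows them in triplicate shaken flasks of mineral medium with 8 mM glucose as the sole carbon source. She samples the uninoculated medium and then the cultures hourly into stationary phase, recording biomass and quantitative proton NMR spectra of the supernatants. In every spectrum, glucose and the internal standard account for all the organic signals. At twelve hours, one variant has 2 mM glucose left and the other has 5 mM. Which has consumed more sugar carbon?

With this group of bacteria, we should ask whether the missing glucose is still in the flask in another form. Aerated cultures can oxidize it to gluconate, sometimes leaving most of the supply outside the cells for later use. A genome with no annotated glucose dehydrogenase would not rule that out. When it happens, you have to add glucose, gluconate and any 2-ketogluconate before calculating consumption.

Now recall what her spectra contain. Both acids give proton NMR signals, yet she sees only glucose and her standard. She also sampled every hour throughout growth, so she is not relying on an endpoint taken after a peak had passed. Oxidation products are negligible here, and glucose loss is a reasonable measure of uptake. We can do the ordinary calculation.

Start with the concentration in the uninoculated medium, which is 8 mM. Subtract what remains, and multiply by six carbons per molecule. For the first variant, six times eight minus six times two gives 36 mmol of carbon per litre. For the second, 3 mM has gone, giving 18 mmol per litre. By twelve hours, the first has consumed twice as much.

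Do that separately for each flask, so that you can report a mean and spread and judge the difference against replicate variation. Then plot glucose and biomass over time. Consumption becomes detectable when the fall in glucose exceeds the scatter, and the sugar is exhausted when glucose reaches the detection limit.

Finish with the usual check on biomass. Glucose is the only carbon source supplied, so the carbon in new cells should be less than the carbon consumed, with respiration accounting for much of the remainder.

She needs no further assay and no correction. She can report the consumption and rank the variants directly from the glucose data she already has.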